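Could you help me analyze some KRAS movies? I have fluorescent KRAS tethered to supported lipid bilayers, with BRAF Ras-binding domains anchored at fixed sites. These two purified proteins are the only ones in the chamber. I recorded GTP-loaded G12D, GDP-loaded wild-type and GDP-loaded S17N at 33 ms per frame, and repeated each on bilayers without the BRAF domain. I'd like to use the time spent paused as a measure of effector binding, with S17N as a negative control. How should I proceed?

Go ahead with S17N as a negative control, and read pausing above background as effector binding. S17N causes trouble in stimulated cells, where it can hold on to a frequently trapped exchange factor such as SOS1 and pause more than active KRAS. Your chambers contain no exchange factor, so that cannot happen. I would run the analysis as follows.

1. Check that the visible KRAS density is below one molecule per µm², so that neighboring tracks are unlikely to be confused.
2. Link the spots and discard trajectories shorter than ten frames.
3. Start by defining a pause as five or more frames within a radius of 50 nm. Measure your localization precision with dye fixed on glass, and make sure that those stationary spots register as paused. Apply the same settings to every chamber.
4. Calculate paused time over tracked time for each sample, and record how often pauses occur and how large their zones are.
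5. Subtract each sample's paused fraction on the bilayer without BRAF. This is your most important correction, because bilayer defects and sticking to glass can also stop molecules.
6. Compare the corrected G12D value with S17N and GDP-loaded wild-type, treating independently prepared bilayers as replicates. You should expect both GDP-loaded samples to lie near background.
7. Keep the immobile fraction as a separate result. A molecule counts as immobile if its diffusion coefficient over 200 ms is below the 95th percentile of the fixed dye values.

Trapping results have not been consistent across labs, so confirm from your BRAF-free movies that your own background is low and reproducible. If it is, extra G12D pausing that depends on the anchored domain is the effector binding you set out to measure.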